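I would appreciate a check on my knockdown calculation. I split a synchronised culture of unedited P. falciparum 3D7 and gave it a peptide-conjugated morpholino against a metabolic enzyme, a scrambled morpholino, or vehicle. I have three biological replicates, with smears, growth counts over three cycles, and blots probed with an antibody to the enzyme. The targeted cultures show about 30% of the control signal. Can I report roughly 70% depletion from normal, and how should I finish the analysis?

Yes, provided the routine checks below hold. A knockdown percentage can mislead when a tag or regulatory cassette has been inserted into the gene, because the edit may shift expression before treatment begins. Your parasites are unedited, so your vehicle culture already represents the wild-type level, and the ordinary comparison is the right one.

1. Check on your smears that the blotted samples were at the same developmental stage. Many enzymes vary through the cycle, and a delay can resemble depletion.

2. Quantify bands from exposures within the linear range. Subtract background and divide each band by its lane's loading control.

3. Compare scrambled with vehicle cultures. Their enzyme levels and growth should agree. If they differ, the morpholino chemistry or delivery peptide has an effect of its own, and you should find a dose that avoids it.

4. Within each replicate, calculate r = normalised targeted signal / normalised scrambled signal. Depletion is 100 × (1 − r) percent, so an r of 0.30 gives your 70%.

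5. Show all three replicate values with a mean and confidence interval. It is best to calculate these on the log ratios and convert back. Repeat blots of one lysate do not count as further biological replicates.

6. Compare growth between targeted and scrambled cultures across the three cycles, accounting for any dilutions. State when the blot samples were taken, because suppression may not last throughout the assay.

7. Match the conclusion to the outcome. Slower growth supports a role for the enzyme, and a second morpholino against a different part of the transcript would help exclude off-target effects. Normal growth would mean that this reduction was tolerated under your conditions, although the remaining enzyme could still be essential.

You can then report that the enzyme fell by about 70% from its normal level, together with your interval.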